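Someone digesting early rhesus placenta with successive rounds of trypsin would naturally assume that the first rounds give the cleanest epithelial cells. Yet later rounds can give more and purer cells, possibly because surface material comes away first. Stopping early leaves the best cells behind.

Whenever a procedure collects only part of its target, that part may be atypical.

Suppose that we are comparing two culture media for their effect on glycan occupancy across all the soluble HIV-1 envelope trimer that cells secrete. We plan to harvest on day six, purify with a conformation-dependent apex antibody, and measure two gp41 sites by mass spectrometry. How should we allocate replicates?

Like the shortened digestion, the antibody collects only some of the material. Properties linked to ease of collection are then misrepresented in every replicate. Uncaptured trimers correspond to the unreleased cells, and if they lack more glycans, a poor medium could look adequate.

Limited evidence shows that such antibodies can inflate occupancy by around 20 percentage points or more, even far from the epitope. The remedy here is a different means of capture. Use a tagged construct in at least two independent productions per medium. Split each harvest between the antibody and tag capture followed by size exclusion, analyze both identically, and compare the media using the tag-purified trimer.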